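A hexane wash is intended to remove fat from a tissue extract while leaving other lipids in aqueous methanol. Phospholipids do stay, but ceramides partly follow the fat, increasingly so as water is added. The cleaned extract therefore understates them.

Dissection can be equally selective. A crab's molt-triggering hormone is concentrated in small, easily lost regions of a storage organ, so an incomplete organ looks emptied of it while evenly spread peptides seem normal. Both preparations shed a distinctive portion of the material sought.

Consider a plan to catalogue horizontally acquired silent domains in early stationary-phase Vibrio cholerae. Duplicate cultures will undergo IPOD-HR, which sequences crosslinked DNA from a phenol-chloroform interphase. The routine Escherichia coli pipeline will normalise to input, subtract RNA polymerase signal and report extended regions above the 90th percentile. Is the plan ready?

It assumes that every target enters the retained fraction, and any that do not will go uncounted. The interphase here is the methanol layer or the dissected organ, and certain silencer complexes are the lost material. Their absence would wrongly suggest that many islands are unsilenced.

The plan needs amending. In V. cholerae, AT-rich acquired DNA overlapping H-NS binding often scores persistently negative, probably because it partitions elsewhere, while positive domains are GC-richer and enriched for metabolic genes. Relaxing the cutoff cannot retrieve it. Add a pass on scores multiplied by −1, with recalculated thresholds. Require these domains to show adequate input coverage, low transcription and depletion before polymerase subtraction, and report the two classes separately.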